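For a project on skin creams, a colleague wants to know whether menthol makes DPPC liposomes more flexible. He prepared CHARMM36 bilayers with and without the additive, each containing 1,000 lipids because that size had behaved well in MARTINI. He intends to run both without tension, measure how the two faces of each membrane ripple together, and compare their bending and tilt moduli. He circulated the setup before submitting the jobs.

Even the menthol-free control is too small. DPPC leaflets stop moving together at a wavevector qd near 0.82 nm⁻¹ in CHARMM36, a quarter below MARTINI's 1.1 nm⁻¹. His box, of side L ≈ 18 nm, allows q = (2π/L)√(i² + j²) for integers i and j. Only three nonzero magnitudes lie under 0.9qd, leaving nothing to test a three-parameter fit, however long he runs.

He should start from about 1,800 lipids and expect 5% precision in bending stiffness to take more than 600 to 700 ns. For each membrane, he should compute C(q) = Re⟨h₊(q)h₋(q)*⟩ from the Fourier amplitudes of the phosphorus surfaces, then fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴]. The bending modulus κ, tilt modulus κθ and qd all stay free. Otherwise, a change in leaflet coupling could pass for a change in stiffness.

That size is supported only for pure DPPC. He should recount the magnitudes below each fitted 0.9qd, enlarge any box with fewer than four, and check that the menthol effect survives changes in the fitting range.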